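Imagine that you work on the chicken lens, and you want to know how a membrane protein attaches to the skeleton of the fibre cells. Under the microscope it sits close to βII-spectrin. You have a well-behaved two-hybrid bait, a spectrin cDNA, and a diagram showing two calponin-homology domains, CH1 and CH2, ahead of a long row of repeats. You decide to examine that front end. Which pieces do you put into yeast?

Most of you would cut between the boxes on the diagram, to keep things folded. But if something inside a box suppresses binding, every piece containing that box inherits it. In β-spectrin, the first helix of CH2 can do just that. Take off CH1 and you may see almost nothing. Take off that helix as well, and the same bait may give strong growth. So one of your preys should deliberately start inside the domain.

Begin by marking helices from a structure or alignment, and copy over any activating cuts known in relatives. In mouse βII numbering, the prey you want is 185–411. It keeps the rest of CH2, the linker and the first repeat, because sites can straddle those joins. Next, make the equivalent of 169–411, which puts the helix back. That is your test of inhibition, and it also catches partners needing a complete CH2. For your third construct, choose a shorter piece across the junction, equivalent to 231–349, or the whole region if CH1 might bind.

Now plate them on 3-aminotriazole from 0 to 200 millimolar, with low steps at 1, 2, 5 and 10. Without it, weak and strong pairs can look alike. What you get is a rank order, which you cannot read as an affinity, and the useful doses may differ between LexA and GAL4.

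If you can screen random fragments, do. The shared region runs from the largest start to the smallest end among your positives, though it may not bind alone. If many positives never reach past some residue, suspect an inhibitor beyond it, and build matched constructs to rule out library bias.

Finally, blot the weak preys for expression, and check for stickiness using equivalently cut paralogues and bait point mutants. Masking is an inference, and beyond β-spectrins this cut is only a hedge. A yeast positive may also fail in pull-downs, so whether it matters in the lens needs its own experiment.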